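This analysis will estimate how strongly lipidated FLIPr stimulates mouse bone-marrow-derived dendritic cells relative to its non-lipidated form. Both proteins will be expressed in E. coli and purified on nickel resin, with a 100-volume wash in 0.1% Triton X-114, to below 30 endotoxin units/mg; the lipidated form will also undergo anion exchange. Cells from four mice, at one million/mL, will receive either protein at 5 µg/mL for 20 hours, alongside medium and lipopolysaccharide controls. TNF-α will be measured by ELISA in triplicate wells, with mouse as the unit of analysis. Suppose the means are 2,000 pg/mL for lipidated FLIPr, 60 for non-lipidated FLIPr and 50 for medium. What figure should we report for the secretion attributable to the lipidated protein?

The subtraction is only valid if the two preparations differ in nothing stimulatory except the lipid. The obvious concern is residual E. coli endotoxin, to which dendritic cells are very sensitive. Its effect need not cancel, since a lipidated protein could retain more lipopolysaccharide than its non-lipidated counterpart, and the purification routes differ.

The specification limits how much this can matter. At 5 µg/mL, less than 30 endotoxin units/mg gives less than 0.15 units/mL, or roughly 15 pg/mL of lipopolysaccharide. That could produce a small response, but 2,000 pg/mL of TNF-α would usually require something nearer the ng/mL range. The non-lipidated protein, which meets the same limit, adds only 10 pg/mL over medium. That does not prove equal contamination, but the lipidated preparation would need tens of times the stated ceiling, hidden from the endotoxin assay, for contamination to explain most of its activity. This is unlikely after an extensive detergent wash and an additional anion-exchange step that generally removes more endotoxin. By contrast, a bacterial lipoprotein at a few hundred nanomolar is ample to produce this response through TLR2.

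Dosing by equal mass introduces another difference, because the lipid and any linker make the modified protein heavier. For a protein of this size, that changes the molar dose by perhaps 10%, slightly against the lipidated form, which is immaterial beside the observed contrast.

The figure to report is therefore about 1,940 pg/mL of additional TNF-α for lipidated over non-lipidated FLIPr (2,000 minus 60), at 5 µg/mL for 20 hours, with a confidence interval from the four within-mouse differences. The total secretion induced above medium is 1,950 pg/mL. No further endotoxin correction is warranted, and a background-subtracted fold change is best avoided because its denominator is only 10 pg/mL.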